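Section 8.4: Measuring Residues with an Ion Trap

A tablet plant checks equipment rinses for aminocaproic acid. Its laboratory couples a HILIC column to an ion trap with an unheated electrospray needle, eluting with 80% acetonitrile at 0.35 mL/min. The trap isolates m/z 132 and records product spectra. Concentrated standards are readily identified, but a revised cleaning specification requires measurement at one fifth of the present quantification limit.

Choose the precursor from full scans acquired through the column at the working flow. Compare m/z 132 with 173, the acetonitrile adduct. In an unheated spray rich in acetonitrile, faster flow and more nebulizing gas can put almost all of an amine's signal into this adduct. Tuning for total ion current may therefore deplete the very ion being isolated, and product spectra of 132 cannot reveal why.

Measure both ions while stepping the gas and flow, then repeat with strong drying. The adduct may survive attempts at declustering. If it remains dominant, isolate 173, confirm that it survives isolation, and quantify on a fragment of the analyte's skeleton. A trap may need a second fragmentation stage to get beyond the less selective loss of solvent. Hold source conditions constant, and divide each peak area by that of a labeled standard's adduct.

This behavior is documented only narrowly, and sources differ. Test both precursors in spiked rinses and retain the better one, requiring accuracy within ±20% and CV no greater than 20% at the new limit.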